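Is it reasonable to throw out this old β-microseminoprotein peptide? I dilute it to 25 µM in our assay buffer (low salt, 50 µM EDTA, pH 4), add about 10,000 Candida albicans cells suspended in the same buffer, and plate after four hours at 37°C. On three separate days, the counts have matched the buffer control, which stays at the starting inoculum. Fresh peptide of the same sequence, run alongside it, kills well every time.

Discard the old lot and carry on with the fresh one. Your comparison with buffer is sufficient.

Stored β-microseminoprotein peptides can be wrongly written off when they are assayed without a chelator. Trace calcium probably binds them and suppresses killing, even at pH 4, and EDTA can bring the activity back. Your buffer, however, already supplies two EDTA molecules for each peptide molecule, and the two are mixed before the cells go in. That is the excess one would try before giving up on a lot, so trace calcium is not a reasonable explanation here.

The controls settle the remaining doubts. Cells survive in the buffer, so its ingredients are not obscuring the result. Fresh peptide shows that the dose and incubation suit this sequence, and failure on separate days makes a pipetting slip unlikely.

Record percent killing in the ordinary way, as 100 × (1 − peptide colonies / buffer colonies), and log the lot as inactive. The counts cannot tell you whether the peptide degraded or was lost from solution, but further chelator would fix neither.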